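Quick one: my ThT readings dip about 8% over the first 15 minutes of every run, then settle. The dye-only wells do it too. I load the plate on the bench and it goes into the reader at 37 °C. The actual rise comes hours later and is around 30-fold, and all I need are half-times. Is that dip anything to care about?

No, that dip is almost certainly the plate warming from room temperature to 37 °C. ThT fluoresces less as it gets warmer, and 15 minutes is about how long a plate takes to equilibrate. Seeing it in the dye-only wells tells you it isn't coming from your protein, and 8% of the baseline is only about 0.3% of your final signal, so it won't meaningfully shift a half-time.

Leave the first 20 minutes out of the analysis and take the baseline from the flat stretch after that, but keep time zero at the moment you started the reaction. Then normalise each well between its own baseline and plateau, and read off where it crosses 50%. Your existing runs can all be treated this way.

There's no need to change the protocol. Just have the reader at temperature beforehand and keep the loading time similar between runs.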